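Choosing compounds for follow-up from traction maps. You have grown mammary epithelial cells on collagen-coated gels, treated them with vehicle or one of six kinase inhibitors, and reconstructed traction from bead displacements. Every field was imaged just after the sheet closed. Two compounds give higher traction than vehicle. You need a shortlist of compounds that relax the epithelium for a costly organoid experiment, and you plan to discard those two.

The usual first move is to rank compounds by their ratio to vehicle. That ranking may hold only at the coverage you imaged. Control traction can fall to roughly a third as a sheet closes, so treated cells that hold steady in between look weaker before closure and stronger afterward.

Before discarding anything:

1. Run vehicle and each compound together at about 80% coverage and at full closure. Adjust seeding to keep culture time and exposure equal. Start with two or three gels per condition in at least three independent experiments.
2. Compute root mean square traction, T, over cell-covered area with identical settings. Average by gel, then by experiment, without pooling coverages.
3. Calculate E = ln(T_compound / T_vehicle) for each state, and put a confidence interval on E_closed − E_80% across experiments.
4. Plot absolute traction against coverage to see which group moves.

If vehicle falls while a compound stays convincingly flat, label it as lacking the drop at closure. Shortlist by the state your follow-up concerns. Evidence for reversals is narrow, so let these plots decide.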